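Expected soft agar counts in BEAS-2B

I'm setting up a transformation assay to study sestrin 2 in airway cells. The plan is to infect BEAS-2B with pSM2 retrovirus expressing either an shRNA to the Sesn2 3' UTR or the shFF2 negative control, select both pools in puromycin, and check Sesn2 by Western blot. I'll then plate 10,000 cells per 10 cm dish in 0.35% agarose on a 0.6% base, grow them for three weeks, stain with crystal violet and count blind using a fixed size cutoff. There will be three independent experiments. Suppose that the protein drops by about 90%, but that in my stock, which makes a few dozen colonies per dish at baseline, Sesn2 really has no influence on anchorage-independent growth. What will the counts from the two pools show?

Both pools experience the same vector, infection and puromycin, so I expect those effects to cancel. What else differs once Sesn2 itself is irrelevant?

The hairpin sequences do. Each has its own seed and can weakly repress unintended transcripts, including shFF2, and the Western blot cannot reveal that. Repeating the experiment would reproduce any such bias. To change my prediction, though, one hairpin would have to hit something that appreciably controls growth in agar. That happens, and it would make a positive result from one hairpin inconclusive, but nothing here makes it the likeliest outcome or gives it a direction.

The pools also have different founders. A few dozen colonies from 10,000 cells is roughly 0.3%. If that ability is heritable and a poor infection leaves only 300 survivors, a pool might contain one competent founder or none, and counts could diverge severalfold. With 30,000 survivors, I would expect about 100 such founders and only around 10% sampling variation. Large pools, freshly infected for each experiment, make this a small concern.

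I therefore expect both pools to give a few dozen colonies per dish, with a ratio near one and no consistent difference despite the 90% knockdown. At a mean of 36, counting noise alone is about six colonies, so 30 against 42 would be unremarkable. If a reproducible gap did appear, I would try a second hairpin and rescue with Sesn2 cDNA lacking the 3' UTR before attributing it to Sesn2.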